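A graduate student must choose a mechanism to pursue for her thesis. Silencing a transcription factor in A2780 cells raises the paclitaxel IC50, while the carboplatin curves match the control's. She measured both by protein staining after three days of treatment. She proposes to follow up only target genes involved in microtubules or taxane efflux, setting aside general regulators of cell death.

A hasty shortlist would treat the resistance as specific to paclitaxel and might discard the responsible gene.

**Why might matching carboplatin curves mislead her?**

Cells fatally damaged by carboplatin probably linger for days and still contribute protein. Even an order-of-magnitude difference in sensitivity can therefore go unseen on day three, however well the replicates agree.

**Doesn't the paclitaxel result prove that the assay was long enough?**

It does so for paclitaxel alone. Each drug kills on its own schedule.

**What should she do before narrowing the gene list?**

She should compare 72-hour and 120-hour carboplatin exposures in at least three independent runs, including lower doses and keeping untreated cells growing. After normalizing each line to its untreated wells, she should calculate IC50(silenced)/IC50(control) for each duration. A late shift that survives correction for growth rate and is supported by reduced caspase-3 cleavage puts death regulators back on the list. Continued overlap supports her plan for the durations tested. Evidence for such delayed shifts is narrow, so either outcome is possible.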